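A protein synthesis block is meant to reveal whether yeast aggregates are dissolving: with nothing new being made, released protein should accumulate in solution. Yet the aggregates also take protein back, and substantial release can leave the soluble level unchanged. Any pool with an entrance and an exit can look idle while both are busy.

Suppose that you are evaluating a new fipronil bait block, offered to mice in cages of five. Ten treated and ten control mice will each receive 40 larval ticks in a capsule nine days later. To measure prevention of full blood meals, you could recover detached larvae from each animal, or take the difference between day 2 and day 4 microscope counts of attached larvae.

The second option relies on a net change, in which opposite movements cancel. Visible larvae correspond to soluble protein, with late or previously overlooked feeders joining as fed ones depart. Dead larvae remain counted. The bait can then score 100% while ticks survive. In yeast the hidden flow must be inferred from controls, but here it can be caught.

Use recovery, since subtraction overestimates efficacy:

1. Put each infested mouse in a separate wire cage over water.
2. Search twice daily from infestation through day 4, longer if feeding continues. Tally flat and replete larvae separately.
3. Confirm that all controls yield replete larvae, and compare the fraction accounted for between groups.
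4. Calculate the percentage reduction in mean replete larvae per mouse. Repeat with molted nymphs at about eight weeks.
5. Report each treated mouse's yield with its plasma fipronil sulfone, because one poorly dosed host may produce every survivor.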